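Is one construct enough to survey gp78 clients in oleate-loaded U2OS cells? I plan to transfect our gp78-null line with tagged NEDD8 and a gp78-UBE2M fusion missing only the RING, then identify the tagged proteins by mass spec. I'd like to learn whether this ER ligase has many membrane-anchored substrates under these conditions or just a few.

A sparse list from that construct could wrongly suggest that gp78 has few clients. The RING deletion is expressed but tags poorly, with no detectable modification of FAF2, a known membrane-anchored substrate. Short cytosolic fusions of CUE or CUE+G2BR tag more and do modify FAF2. The difference is unexplained and may not extend to clients recognized within the bilayer.

Make all three, and blot them beside unfused gp78 for expression, total NEDD8 conjugates and FAF2 modification. Run your survey with those that both lift total labeling and modify FAF2.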